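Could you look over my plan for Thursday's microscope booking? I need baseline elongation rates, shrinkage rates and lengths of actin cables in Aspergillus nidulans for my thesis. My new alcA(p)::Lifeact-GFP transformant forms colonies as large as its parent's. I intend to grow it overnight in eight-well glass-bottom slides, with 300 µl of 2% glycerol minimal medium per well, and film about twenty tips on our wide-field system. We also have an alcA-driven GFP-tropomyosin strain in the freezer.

As planned, your baseline would probably show cables growing about six times too slowly and reaching triple their proper length. Lifeact stabilizes actin even at the level alcA gives on glycerol, and normal colony size does not rule this out. Here is what I would do.

1. **Replace the glycerol with 2% threonine plus 0.01% glucose.** This matters most. Threonine induces alcA and glucose represses it, and this balance gives lower expression than glycerol with cables still visible.
2. Pipette the glucose accurately from a stock. Omitting it causes swollen tips, extra branches and stable meshes, whereas 0.1% nearly extinguishes the signal.
3. Calibrate your transformant in the eight-well slides, for example at 0.005%, 0.01% and 0.02% glucose. Grow overnight at 28°C, keeping spore number, incubation time and the 300 µl volume constant, since glucose consumption may alter expression.
4. Image in the growth medium, and settle on the dimmest condition in which you can follow cable ends.
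5. Capture a frame every 100–200 ms for 30–60 s. For cables that stay in focus, divide length change by time, separately for elongation and shrinkage. Record length immediately before disassembly.
6. Check for normally shaped tips, lengths of about 2–5 µm, and rates around 0.4–0.6 µm/s in both directions. If you see long, meshed cables or rates near 0.1 µm/s, raise the glucose a little.
7. Film your tropomyosin strain in its own wells on 2% glycerol, which gives that marker near-native expression. It will not show clear cables in the mixture. Avoid combining the markers in one cell as a check, because both would report the same Lifeact-stabilized cables.

The evidence behind this medium is slim, and cables may remain somewhat longer and slower than normal. Put the values for both strains in your thesis so that readers can judge any remaining difference.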